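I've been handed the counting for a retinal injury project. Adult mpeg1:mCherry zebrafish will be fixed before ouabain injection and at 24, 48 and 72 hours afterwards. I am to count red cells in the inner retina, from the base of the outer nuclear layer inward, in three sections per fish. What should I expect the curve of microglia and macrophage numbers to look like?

Red autofluorescence from photoreceptors is the obvious worry, but they lie outside my counting region. What bothers me more is that a cell has to make something in order to be counted, while its surroundings are being destroyed. Cells under stress can change what they make, so a tally of labelled cells can lag behind the real population. I remember that cultures infected with a fluorescent virus lose their signal as they die, leaving the worst-hit cells scored as uninfected.

My macrophages needn't be dying. They may be arriving with the reporter still off, or lowering it on activation. Either way, the baseline should be sound, since essentially all control leukocytes are red, while all three later points will be too low. I can't predict by how much, so I could misjudge the timing of the response as well as its size.

Because mpeg1:mCherry misses many apparent macrophages in this window, I'll build the curve from L-plastin staining, which marks leukocytes generally. I'll count every intact nucleus surrounded by stain, per 100 µm of retina, and note reporter status separately. At each time point I'll reserve neighbouring sections for Mpx and H&E, to check that neutrophils are rare and macrophage morphology predominates.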